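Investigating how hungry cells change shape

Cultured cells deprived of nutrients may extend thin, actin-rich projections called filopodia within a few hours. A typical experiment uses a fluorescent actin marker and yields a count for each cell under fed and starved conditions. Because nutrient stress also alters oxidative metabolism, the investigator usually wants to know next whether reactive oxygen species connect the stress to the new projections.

Most people would add a general antioxidant, such as propyl gallate, and look for fewer filopodia. In starved U2OS cells, however, 20 µM propyl gallate produces more. It probably acts like superoxide dismutase, turning external superoxide, which crosses membranes poorly, into H₂O₂, which enters and signals. A response that depends on oxidants can thus appear independent of them.

Target H₂O₂ directly by starving cells for two hours with and without 60 µg/mL catalase. From each independent experiment's mean counts, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed). In parallel, expose fed cells to 0.2 mM H₂O₂, titrating to a nontoxic effective dose in other lines. Suppression by the enzyme together with induction by peroxide supports an extracellular H₂O₂ signal. Then check whether catalase cancels any increase caused by propyl gallate, keeping ethanol equal throughout.

Catalase stays outside cells, so a negative result leaves internal oxidants possible. The evidence covers one cell line and the mechanism is inferred, so measure the enhancement in your own cultures.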